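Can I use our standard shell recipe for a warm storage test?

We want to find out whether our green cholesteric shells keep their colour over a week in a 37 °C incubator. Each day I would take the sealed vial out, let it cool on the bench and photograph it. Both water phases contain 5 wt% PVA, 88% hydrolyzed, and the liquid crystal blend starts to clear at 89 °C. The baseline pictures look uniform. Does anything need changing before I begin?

No, go ahead with that recipe. Cooling threatens shells in 80–89% hydrolyzed PVA when it brings them back from the isotropic phase. They can then pop within seconds, which is why experiments that cross clearing need a grade of 98% or higher. Your incubator is 52 K short of clearing, so the shells remain cholesteric throughout and are also far from the anchoring change just below that transition. Keep the vial sealed, and take each photograph at the same temperature under the same lighting.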